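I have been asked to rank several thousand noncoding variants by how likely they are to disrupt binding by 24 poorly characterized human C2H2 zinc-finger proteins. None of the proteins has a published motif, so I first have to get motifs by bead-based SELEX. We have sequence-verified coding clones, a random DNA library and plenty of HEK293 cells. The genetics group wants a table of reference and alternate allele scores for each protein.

Every protein without a motif will be a blank column in that table, and protein source seems to matter most for getting one. Our cells are tempting because they are the native host, but I should expect motifs for only about one protein in six from lysate, and one in ten from E. coli-based translation. Wheat germ extract should deliver roughly half, so I will start there. That advantage is approximate, since constructs and protocols may account for some of it.

1. I will clone each insert into an SP6 wheat germ vector with N-terminal eGFP, making both full-length and array-only versions of large proteins.
2. I will express them by high-yield coupled transcription-translation, allowing 5 µL per selection per cycle.
3. I will load anti-GFP antibody onto protein G magnetic beads, using 1 µL of slurry per selection.
4. After blocking beads and plates with BSA for 15 minutes and washing, I will capture protein for one hour at room temperature, then wash away extract and template DNA.
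5. I will bind the library for one hour in mild, zinc-supplemented buffer with about 140 mM KCl at pH 7, then wash extensively.
6. After each amplification, I will run one extra cycle with fresh primers and nucleotides, and treat with mung bean nuclease to suppress single-stranded artifacts.

Only motif enrichment will count as success. Failed preparations usually glow and blot just as well as useful ones, so those checks can only reveal failed expression. I will confirm each motif with an independent assay, or at least a replicate. A match to the recognition code is welcome but not required, and I will keep multiple confirmed motifs because different fingers can read different sites.

Failures can go into lysate as a rescue. Then I will score both alleles against the confirmed motifs and mark the remaining proteins as unscored.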